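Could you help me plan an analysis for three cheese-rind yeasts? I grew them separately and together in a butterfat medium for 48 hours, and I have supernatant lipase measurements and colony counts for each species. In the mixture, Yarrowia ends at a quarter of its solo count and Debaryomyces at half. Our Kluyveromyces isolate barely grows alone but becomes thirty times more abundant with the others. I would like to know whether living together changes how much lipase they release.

Secreted enzyme activity can stop rising as a population gets denser. A quarter as many Yarrowia cells might therefore supply nearly as much lipase, and multiplying solo output per cell by mixed counts would make that look like stimulation. The same arithmetic could greatly overstate your Kluyveromyces contribution. Most of your effort should go into measuring how each yeast's activity depends on density.

1. Use initial rates, since fractions of fat consumed do not add. Blend solo supernatants and confirm that rates add after correcting for dilution. Stop if the enzymes act synergistically or destroy one another.

2. Grow all three yeasts separately to final densities spanning their solo and mixed counts. Keep the starting butterfat and the 48-hour harvest fixed.

3. Boost Kluyveromyces with graded doses of partners' spent medium, beginning around 1:40 to 1:10. Ultrafilter it with a cutoff well below the lipases' size and verify that it is inactive. Both donors' media should give one curve. Otherwise, density alone does not determine output.

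4. Fit V(n) = un/(K + n) for each yeast, where n is final density, u is the plateau and K is the density giving half of it. Compare a proportional fit, which is adequate well below K.

5. Sum the curves at the mixed counts to get P and at the solo counts to get S. Check S against the plain sum of measured solo rates. Keep that sum as your benchmark, since curves may predict no better, and it suffices if all three stay on their plateaus.

6. For the observed rate O, report P − S as the population effect and O − P as the apparent secretion change, propagating fitting and counting errors. They can partly cancel.

Support for this approach comes from a few soil bacteria, so let your curves establish whether these yeasts saturate. Calibration error also enters O − P, which makes regulation an inference.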